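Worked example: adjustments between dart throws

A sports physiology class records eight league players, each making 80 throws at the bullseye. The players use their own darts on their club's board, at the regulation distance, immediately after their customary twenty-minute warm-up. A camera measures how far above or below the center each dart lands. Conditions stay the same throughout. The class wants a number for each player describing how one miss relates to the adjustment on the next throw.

The standard analysis regresses the change in signed error on the current error. It misleads when a recording begins with someone learning an unfamiliar relation between movement and outcome. Large early misses in one direction then dominate the slope, and the rate must be estimated from the later, stable trials alone.

These players are warmed up and throwing their own darts at their usual distance. They have no new mapping to acquire, so all 80 throws belong in the analysis. Trimming the beginning would only sacrifice precision.

For each player, plot the vertical errors in order as a routine check. Form the 79 consecutive pairs and fit e[t+1] − e[t] = b0 + b1·e[t], using robust regression to limit the influence of stray darts. The adaptation rate is −b1, which should be quoted with its 95% confidence interval.

This quantity is approximately one minus the lag-one autocorrelation, so uncorrected independent scatter also produces a value near one. Read it as an index, alongside values from shuffled throws, and avoid calling it the fraction corrected.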